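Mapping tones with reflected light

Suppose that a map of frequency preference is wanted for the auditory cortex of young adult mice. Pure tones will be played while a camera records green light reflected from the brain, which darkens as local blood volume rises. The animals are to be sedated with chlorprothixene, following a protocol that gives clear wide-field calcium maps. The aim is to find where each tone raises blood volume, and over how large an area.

Begin by confirming that arterioles dilate under the intended regimen. In a few mice, measure resting diameter and tone-evoked dilation in the same vessels on separate days: awake, under chlorprothixene and under 1% isoflurane.

A blood volume map depends on dilation, which chlorprothixene can severely diminish while leaving wide-field calcium responses almost unchanged. A protocol that maps calcium well may therefore make responsive cortex appear silent in reflectance. Only example recordings support this effect, so its usual size is unknown. Laboratories also differ in their results, which makes the local comparison necessary.

Where map boundaries should reflect normal coupling, image awake. Otherwise, about 1% isoflurane is a practical choice, although dilation is larger, later and more widespread than in awake mice. Allow a longer response window, and do not read the activated area as its normal size. Concentrations above about 1.5% tend to blunt the response.

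Retain chlorprothixene if it preserves dilation, and change to isoflurane if only the sedative blunts it. If both do, make the maps awake.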